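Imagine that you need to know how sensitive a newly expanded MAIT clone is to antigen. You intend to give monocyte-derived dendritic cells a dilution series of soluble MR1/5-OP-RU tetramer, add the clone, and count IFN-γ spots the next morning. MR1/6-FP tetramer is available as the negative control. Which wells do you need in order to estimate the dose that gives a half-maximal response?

Run MR1/6-FP at every dose on the curve, with both the dendritic cells and the clone present, and include wells without tetramer. The reason follows from how the estimate is built.

Let B be the count without tetramer, S(d) the agonist count at dose d, and C(d) the control count. The half-maximal dose is where S(d) = B + (Smax − B)/2, so it depends on the plateau, Smax, which comes from the highest doses. Crediting that whole plateau to 5-OP-RU requires C(d) ≈ B there.

This is just where the assumption can fail. MR1/6-FP tetramer that does nothing when plate-bound can induce IFN-γ when dendritic cells receive a lot of it. Support goes no further than a qualitative observation in one clone, so C(d) for yours has to be measured.

Expect the agonist midpoint at roughly 1 pM or somewhat below, and bracket it widely. If C(d) climbs, lower doses are the first thing to try, though an unproven fix. Fit only the range where C(d) ≈ B, and report a half-maximal dose only if the agonist levels off within it.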